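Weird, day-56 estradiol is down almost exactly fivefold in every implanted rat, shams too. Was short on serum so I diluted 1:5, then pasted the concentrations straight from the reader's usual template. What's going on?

Most likely the dilution factor never got applied, because the usual template assumes neat serum. An almost exact fivefold drop that includes the shams points to arithmetic rather than failing implants.

Open the template and check the dilution field, or read one sample's absorbance off the standard curve by hand. If that matches the number you pasted, you have the concentration in the well, and multiplying by five gives the serum value. No rerun is needed for that.

Before using the corrected numbers, check three things:

- Confirm that 1:5 meant one part serum plus four parts diluent. If you added five parts, multiply by six.
- Make sure each uncorrected reading is above the assay's lower quantification limit, since rat estradiol is often near it even undiluted. Report anything beneath it as below five times that limit, or rerun it less diluted if any serum remains.
- Correct only the diluted samples, leaving standards and neat controls alone. If those controls also read fivefold low, check the standard preparation and the values entered for the curve instead.

Once corrected, the shams should sit near their earlier values. Keep the raw export, note the correction, and add a required dilution column to the template. If serum runs short again, use the kit's recommended diluent and run a pooled sample both neat and diluted to confirm they agree.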